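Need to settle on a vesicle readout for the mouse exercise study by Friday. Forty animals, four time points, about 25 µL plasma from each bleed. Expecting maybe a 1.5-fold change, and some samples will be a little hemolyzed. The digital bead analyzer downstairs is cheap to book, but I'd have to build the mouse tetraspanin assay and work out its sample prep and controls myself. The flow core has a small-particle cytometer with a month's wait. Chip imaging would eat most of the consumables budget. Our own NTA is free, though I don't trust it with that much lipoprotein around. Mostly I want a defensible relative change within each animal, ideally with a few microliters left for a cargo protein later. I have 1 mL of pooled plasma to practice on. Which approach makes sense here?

I'd use the digital bead analyzer. It suits your volumes and 160 samples, and a CV near 15% is adequate for a 1.5-fold paired change. Book the cytometer now as a fallback, and use the month's wait for development.

1. Start with mouse-reactive CD9 capture and CD81 or CD63 detection, and try CD9/CD9 if signal is weak. Calibrate with one batch of mouse cell culture vesicles.
2. Freeze about 300 µL of your pool as single-use QCs. Test the remainder from 1:10 to 1:160, aiming to get duplicates from 10 µL of plasma or less. Skip isolation if you can, since variable recovery could hide your effect.
3. Require dilution linearity and spike recovery within 80 to 120%, CVs of 15% or less, near-blank signal on isotype beads, and loss of most signal after disruption. Try 1% Triton X-100 for this, as Tween-20 may leave fragments carrying both markers and even raise the signal. If signal persists, test about 20 minutes of cooled sonication without detergent, checking the time needed on your pool. Check that you can resolve a 1.5-fold difference made by spiking the pool.
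4. Add lysed red cells to the pool to set a hemolysis cutoff in advance, then score samples by absorbance at 414 nm.
5. Keep the bleed site, anticoagulant and timing constant, and spin twice before freezing. Platelet vesicles are probably a bigger threat than mild hemolysis. Set aside 5 µL for cargo at this stage.
6. Run each animal's four samples on one plate in randomized positions, and analyze log concentrations with animal as a random effect. Include sedentary animals if possible, since repeated bleeding can itself shift the signal.

Report the result as tetraspanin-positive vesicle signal, because it reflects both vesicle number and marker abundance.

If the assay hasn't passed after three or four weeks, switch to fluorescence-based flow, which is also better for questions about cell of origin, though it misses the smallest, dimmest vesicles. Chip imaging is best saved for confirming a small subset. You're right about NTA, which would mostly count lipoproteins here.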